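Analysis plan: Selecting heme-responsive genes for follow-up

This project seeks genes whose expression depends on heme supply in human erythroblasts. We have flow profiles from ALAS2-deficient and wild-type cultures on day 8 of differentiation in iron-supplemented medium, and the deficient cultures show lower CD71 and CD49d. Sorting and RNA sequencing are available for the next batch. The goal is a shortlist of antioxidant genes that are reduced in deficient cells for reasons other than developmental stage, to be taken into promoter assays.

We will not match samples by sorting on CD71 or CD49d. Both may fall in immature, heme-deficient cells, so identical gates could put stage differences on our shortlist. Blinded cytospin scoring of size and nuclear condensation will establish which culture lags, checked by restaging after rescue with 1 mM 5-aminolevulinic acid. This also tests locally a reversal whose evidence remains slim. If mutants lag, we will sequence an earlier wild-type harvest that looks no more mature than they do. Only deficits persisting against it will qualify, and each follow-up assay will include its own early control.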